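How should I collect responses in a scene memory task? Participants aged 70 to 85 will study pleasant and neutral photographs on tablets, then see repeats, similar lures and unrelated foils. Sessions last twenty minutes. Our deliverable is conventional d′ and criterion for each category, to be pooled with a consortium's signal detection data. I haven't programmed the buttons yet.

Best answer: Comparing categories on a derived score raises the question of what else feeds it, since an extra ingredient can masquerade as the intended one. Ecologists meet this when a low forest score reflects disagreement among maps and gets read as sparse forest. With lures, "new" can reflect an unretrieved original as well as a noticed change. Anyone claiming better change detection needs a separate "similar" response, which can reverse the category order.

Your deliverable makes no such claim. Conventional signal detection measures describe how well people separate studied from unstudied pictures, and binary answers supply them directly. The simpler task also suits older adults.

Use two buttons, "old" and "new". For each category, calculate d′ = z(hits) − z(false alarms) and c = −[z(hits) + z(false alarms)]/2, once with foil false alarms and once with lure false alarms.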